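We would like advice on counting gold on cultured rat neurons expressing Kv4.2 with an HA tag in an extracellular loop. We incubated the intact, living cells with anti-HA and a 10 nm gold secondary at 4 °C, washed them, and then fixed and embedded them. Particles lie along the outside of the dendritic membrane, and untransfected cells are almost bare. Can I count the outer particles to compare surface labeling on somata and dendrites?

Yes, count the outer particles. The labeled side needs separate investigation when an antibody meets tissue that has already been fixed and processed. The Kv4.2 antibody K57/1, for example, labels the cytoplasmic side in aldehyde-fixed rodent amygdala although it was raised against an extracellular loop. Your antibodies bound to intact living cells and were washed off before fixation. They had access only to the outside, and the cold suppressed endocytosis, so the ordinary interpretation applies.

Sample somata and dendrites systematically, without choosing fields for their amount of gold. Use stretches where the membrane is cleanly cross-sectioned, and count particles within about 30 nm of its outer surface to allow for the antibodies and gold. Divide by the membrane length examined, then subtract the density measured the same way on untransfected cells.

Compare the two compartments within each neuron and summarize across independent cultures. Report the result as relative surface labeling of the tagged channel, since not every channel will carry a particle.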